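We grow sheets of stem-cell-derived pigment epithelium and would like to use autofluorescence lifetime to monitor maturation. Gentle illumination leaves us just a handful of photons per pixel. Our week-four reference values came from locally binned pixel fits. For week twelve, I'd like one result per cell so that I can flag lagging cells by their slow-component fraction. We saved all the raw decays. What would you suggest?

Reanalyze both ages by summing each cell's decays and fitting two exponentials by maximum likelihood, with at least 300 photons. Pooling alone can lengthen mean lifetimes, perhaps by recovering sparse late photons' contribution, so your old reference could suggest false maturation. Labs disagree on this effect, and it can depend on brightness and fitting algorithm. Measure it by processing the same sheets both ways.

The slow fraction repeats poorly even in pooled cells. Flag cells by phasor position instead, averaging cos(ωt) and sin(ωt) over their photons, with ω = 2π × laser repetition rate.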